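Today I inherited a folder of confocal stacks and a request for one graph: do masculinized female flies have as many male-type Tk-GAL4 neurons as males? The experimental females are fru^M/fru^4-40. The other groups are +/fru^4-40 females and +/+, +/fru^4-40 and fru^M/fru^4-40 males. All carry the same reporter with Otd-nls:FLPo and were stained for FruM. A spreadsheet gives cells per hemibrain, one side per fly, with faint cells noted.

Before plotting, I want to be sure that a low female count would mean what it seems to. It could mislead if fru^M sat opposite a wild-type allele, where these neurons are only partly specified despite the FruM-producing copy. Labeling with fru^FLP would also complicate things, because that insertion weakens the gene being studied.

These females carry fru^M over the deficiency, the combination that supports full specification, and their recombinase lies outside the locus. Neither concern applies, so I can take the counts at face value and use the flies already imaged.

I'll plot every observation under its listed genotype and run a one-way ANOVA followed by Tukey's test, reporting the female-to-male differences with confidence intervals. The three male groups will show whether the alleles themselves affect the count. As routine quality control, I'll compare a few spreadsheet entries with their stacks, checking staining and projections.

If the experimental females match the males, the caption will say that FruM is sufficient for the male number of these neurons.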